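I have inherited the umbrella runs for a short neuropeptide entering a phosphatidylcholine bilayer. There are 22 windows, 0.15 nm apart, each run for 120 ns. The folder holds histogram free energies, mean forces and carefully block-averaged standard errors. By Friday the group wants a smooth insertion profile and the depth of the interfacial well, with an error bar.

A quick Gaussian process fit with those errors as fixed noise could give me spurious ripples and the wrong well depth. Block averaging measures only sampling error. Kernel mismatch would have nowhere to go, so the learned length scale could collapse to absorb it.

I will therefore learn two noise levels along with the squared-exponential length ℓ and amplitude w. My covariance is C = K + blockdiag(σf²I, σd²I), where K couples values and derivatives, σf serves all histogram values, and σd serves all forces.

With H marking each value's window and zero for forces, I remove offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. For data y, my log target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus broad normal log priors on the four log parameters. I will run No-U-Turn chains until R̂ is below 1.01, average the profiles, and add their spread, as a covariance, to the mean conditional covariance.

Noise above my block errors is expected, whereas ℓ far below 0.15 nm would worry me. This recipe has had limited testing, so I will check well-sampled stretches against weighted histogram analysis.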